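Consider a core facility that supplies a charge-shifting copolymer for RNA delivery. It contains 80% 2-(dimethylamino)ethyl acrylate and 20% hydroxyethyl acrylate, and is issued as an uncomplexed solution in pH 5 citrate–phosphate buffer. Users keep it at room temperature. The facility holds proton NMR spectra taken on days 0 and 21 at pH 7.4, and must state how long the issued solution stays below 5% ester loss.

Those spectra cannot supply the answer, chiefly because mild acid protects this polymer far less than expected. The tenfold-per-unit rule predicts 250-fold slower hydrolysis at pH 5. The real factor is nearer six or seven at the outset and twenty later. In addition, hydrolysis starts quickly and then slows, so a 21-day average understates early loss.

The remedy is a time course in the issued buffer, with its pH verified throughout. Record a spectrum on dissolution, several during the first day and one daily for a week or more. From each released fraction x, calculate y = −ln(1 − x). Fit y against time with two joined lines, obtaining an initial rate k1, a later rate k2 and a changeover time t1.

Subtract the initial y from 0.051 to obtain the available budget B. The quotient B/k1 is a conservative shelf life, typically about three days at 22 °C. When B is greater than k1·t1, the data support extending this to t1 + (B − k1·t1)/k2. Take each rate at its upper confidence bound, and test another batch at the stated expiry.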